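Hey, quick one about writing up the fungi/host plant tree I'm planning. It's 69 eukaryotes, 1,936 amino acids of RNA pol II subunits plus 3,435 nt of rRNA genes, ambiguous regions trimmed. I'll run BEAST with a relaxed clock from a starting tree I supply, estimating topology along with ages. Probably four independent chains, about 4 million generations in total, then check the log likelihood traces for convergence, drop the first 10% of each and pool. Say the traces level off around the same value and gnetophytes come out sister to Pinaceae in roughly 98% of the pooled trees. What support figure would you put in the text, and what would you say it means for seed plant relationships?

If that grouping proved wrong despite level, matching traces, I'd first ask whether all four chains had simply kept it from your starting tree, since likelihood traces don't show topological mixing directly. A million generations per chain is short, but it still gives very roughly a hundred thousand tree proposals, or hundreds or more around each node. With seed plants making up only part of your 69 taxa, the rival gnetophyte positions are just one or a few local rearrangements apart. Trapping would require a better placement to be missed throughout all four runs, which seems unlikely. You can confirm this from the tree files: the other 2% should be scattered through the chains, rather than forming one block just after burn-in.

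The step those traces really can't see is whether the substitution model fits. Gnetophytes have long branches, and a modest systematic bias can decide a short internal branch while every chain agrees. Your sites come from only a few loci, so they also say little about conflict among gene trees. That limits the strength of the claim, but gives no particular reason to reject it. The usual long-branch artefact pulls gnetophytes towards the outgroups, whereas a position beside Pinaceae is a familiar molecular result.

I'd report the pooled figure: "Gnetophytes were recovered as sister to Pinaceae (Bayesian posterior probability 0.98)." Describe it as strong support under this model and dataset, consistent with the gnepine hypothesis and against a sister relationship between gnetophytes and angiosperms, without claiming to settle seed plant phylogeny. If your sample includes other conifers, such as Cupressaceae or podocarps, the result places gnetophytes within conifers. If Pinaceae are your only conifers, say that it supports a gnetophyte and conifer grouping, since it couldn't distinguish nesting within conifers from being sister to them all.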